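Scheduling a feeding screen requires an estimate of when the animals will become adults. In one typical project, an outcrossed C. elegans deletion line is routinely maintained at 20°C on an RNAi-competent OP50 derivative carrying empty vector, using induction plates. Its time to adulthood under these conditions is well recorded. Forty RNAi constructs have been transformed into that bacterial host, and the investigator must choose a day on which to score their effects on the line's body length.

The bacterial host is the same for maintenance and screening, so the recorded timing already describes the assay diet. Difficulty arises when a switch to HT115 exposes a background mutation that is almost silent on OP50, such as the copper-importer lesion in RB2355. That switch calls for comparing outcrossed lines with an independent allele on pure empty-vector HT115, as even 1% OP50 can obscure the defect. No such switch occurs here. Score on the established day, compare each construct with the same line on empty vector, and confirm hits as usual.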